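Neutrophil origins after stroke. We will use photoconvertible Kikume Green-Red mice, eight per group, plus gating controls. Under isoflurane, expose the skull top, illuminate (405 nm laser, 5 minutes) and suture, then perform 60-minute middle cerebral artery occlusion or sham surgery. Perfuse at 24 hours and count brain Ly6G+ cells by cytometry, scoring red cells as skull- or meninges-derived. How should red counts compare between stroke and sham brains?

Red fluorescence records where a cell was during illumination. Both groups are labelled before surgery, so they start with similar red pools, but stroke also recruits blood neutrophils heavily. Any cells converted while flowing through skull or dural vessels would therefore inflate the stroke count preferentially, and subtracting sham would not cancel the error.

To explain the difference, however, these cells would have to rival the labelled marrow's contribution. Resident cells receive the full five minutes of light, whereas circulating cells cross the field in seconds. Blood also holds only a small share of the body's neutrophils and is replenished within hours, largely from unlit marrow. Direct blood labelling should be minor, and a blood sample just after illumination can confirm this.

Loss of label is another possibility, since cells keep making green protein. The converted protein is stable, though, and mature neutrophils do not divide, so red cells should remain distinguishable at 24 hours. Incomplete conversion through bone will lower the counts without reversing the comparison.

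Red Ly6G+ counts should therefore be clearly higher after stroke, concentrated in the ischaemic hemisphere, while perfused sham brains should contain very few. Red cells will probably be a minority of the infiltrate, alongside many green cells from other marrow and unconverted skull. Absolute counts are the useful comparison, because percentages from nearly empty sham brains are unstable. The excess supports recruitment from the illuminated skull or meninges, although it does not establish the route taken.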